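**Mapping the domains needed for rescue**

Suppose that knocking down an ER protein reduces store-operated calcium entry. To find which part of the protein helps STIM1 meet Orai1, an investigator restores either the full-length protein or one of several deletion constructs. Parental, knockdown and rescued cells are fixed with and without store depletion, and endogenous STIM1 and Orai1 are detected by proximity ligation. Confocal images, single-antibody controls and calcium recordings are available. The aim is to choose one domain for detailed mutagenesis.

A construct can be scored for rescue only with a measure that detects the normal response. Store depletion clusters STIM1 and Orai1, and the resulting spots may become larger, more numerous or both. If they mainly enlarge, counts can make active and inactive constructs look alike.

The most important step is therefore to choose the readout before examining the constructs. Laboratories differ on whether counts rise, and the cause remains untested. Compare count, area and intensity in your own depleted and resting parental cells, and adopt the measure that separates them most reproducibly. The following settings are reasonable defaults rather than validated requirements.

1. Use samples processed together with identical amplification times, because amplification affects spot size. Images should be unsaturated, with several pixels across the smallest spot. Keep plane selection or projection consistent, noting that projections can merge spots.
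2. Define cell boundaries without reference to the ligation signal, and subtract background.
3. Derive a single threshold for each experiment from the single-antibody controls, and confirm that it preserves resting spots. Thresholding each image automatically distorts area comparisons.
4. Apply Analyze Particles in Fiji to each cell, with a minimum size to remove noise. Omit watershed, circularity filters and tight upper size limits, which split or discard enlarged spots.
5. Record count, total area and integrated intensity. Mean spot area, in µm², equals total positive area divided by count, and is undefined for cells without spots.
6. Fix the primary readout from the parental controls. Then calculate the change on depletion within every line, and compare those changes across independent experiments.

Confirm that area and intensity agree and that modest threshold shifts leave the ranking intact. Area is a relative index of proximity and does not give a number of complexes. A domain is a good candidate when the full-length protein restores both the proximity response and calcium entry, while a comparably expressed construct lacking that domain restores neither.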